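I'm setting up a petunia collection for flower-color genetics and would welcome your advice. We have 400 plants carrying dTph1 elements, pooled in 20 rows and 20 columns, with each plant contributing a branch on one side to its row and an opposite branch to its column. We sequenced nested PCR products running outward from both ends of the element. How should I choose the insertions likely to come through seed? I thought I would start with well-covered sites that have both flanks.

Select by agreement between the branches instead. PCR recovers different junctions very unevenly, so your shortlist would miss real insertions, but recovery of any one insertion tends to repeat across pools. Combine the ends at one coordinate using your element's duplication length, and accept either alone. Normalize for pool size, then keep sites above a low background floor in exactly one row and one column, however weak. Single-axis sites are probably somatic. The size of the bias may differ in petunia, so measure it among your two-axis calls, and test seedlings, including those for one-ended sites.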